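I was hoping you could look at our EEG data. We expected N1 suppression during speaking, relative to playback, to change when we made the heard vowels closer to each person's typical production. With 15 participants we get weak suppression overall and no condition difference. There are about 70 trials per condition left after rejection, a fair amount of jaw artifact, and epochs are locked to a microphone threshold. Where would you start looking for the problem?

I'd start with the triggers. A microphone threshold fires at different points depending on loudness and initial sound, smearing N1. Re-mark acoustic onsets offline, use identical markers for playback, and check headphone delay and level matching.

Then inspect playback alone. If its frontocentral N1 is small or broad, suspect timing or low sound level. If it's crisp but the speaking baseline drifts, suspect jaw artifact. Try a 1 to 30 Hz filter, ICA and an earlier baseline, and compare references, since mastoids pick up muscle activity.

Next, confirm that the heard vowels actually moved. Track headphone and microphone recordings offline and compare distances from each person's median early in the vowel. Shifting errors can rival natural deviations, leaving your conditions more alike than the settings imply. Also compare trials far from the median, where your manipulation is largest.

If suppression recovers and the heard vowels clearly differ, power is the likely limit. Aim for roughly 30 people and 150 clean trials per condition.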